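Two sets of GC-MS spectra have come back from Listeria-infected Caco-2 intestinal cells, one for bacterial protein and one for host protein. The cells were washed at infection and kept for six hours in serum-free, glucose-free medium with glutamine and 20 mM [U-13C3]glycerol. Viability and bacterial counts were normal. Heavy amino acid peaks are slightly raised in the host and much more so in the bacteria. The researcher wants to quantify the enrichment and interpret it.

These signals arise when glycerol crosses the host cell and its carbon enters protein. Glucose in the labelling medium can prevent that labelling, as it can at only 2.5 mM in infected J774A.1 macrophages. Here the medium contained none, and label reached both fractions, so the ordinary calculation applies.

Each mass peak represents molecules with a particular number of heavy atoms. Correct the intensities for natural abundance and scale them to sum to one. This gives fᵢ, the fraction carrying i tracer carbons. The mean number per molecule is then Σ(i × fᵢ), and for n carbons the percentage excess is 100 × Σ(i × fᵢ)/n. For alanine, this becomes 100 × (f₁ + 2f₂ + 3f₃)/3.

Calculate this for each amino acid in both fractions. Bacterial values clearly above the host's make direct glycerol use likely, especially for aspartate, which Listeria produces itself. The researcher can report that reading for the conditions used, with no change to the labelling procedure.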